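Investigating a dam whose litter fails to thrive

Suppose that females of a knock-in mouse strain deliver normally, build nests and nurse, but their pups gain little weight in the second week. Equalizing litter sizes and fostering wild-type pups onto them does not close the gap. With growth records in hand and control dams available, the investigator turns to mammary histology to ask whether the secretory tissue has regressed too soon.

Mouse mammary pairs are not interchangeable. The customary inguinal #4 specimen may have normal involution markers while the same animal's thoracic #3 is well into regression, reducing the litter's milk supply.

Inspect all five pairs, then collect both #3 and #4 from each female and analyze them separately against the corresponding control glands. At each site, look for depleted alveoli, high pSTAT3, increased cleaved caspase-3 and low pSTAT5. Never dismiss involution on the strength of #4 alone. The frequency of such disagreement has not been established, so examine both sites in each new strain.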